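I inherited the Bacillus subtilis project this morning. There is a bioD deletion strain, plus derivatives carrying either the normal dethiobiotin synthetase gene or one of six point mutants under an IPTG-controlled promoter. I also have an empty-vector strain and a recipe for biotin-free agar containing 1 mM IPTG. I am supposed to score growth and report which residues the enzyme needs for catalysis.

What would a colony actually tell me? Biotin is needed only in traces, so plenty of a very poor enzyme could be enough. With that much IPTG, I could end up calling an essential residue unimportant.

My calls should come from the lowest expression that supports the normal gene. I'll begin with no IPTG and raise it only if that strain grows poorly, making sure the empty vector stays negative. I'll put 0.1 U/mL avidin in the biotin-free agar. Every strain also goes on the fully induced plate, to expose leftover activity, and on biotin without avidin, to check viability.

Anything that fails at low expression stays on my candidate list, even if full induction rescues it. If all six grow uninduced, I need weaker expression and another wild-type check before I clear any of them.

Growth won't separate poor catalysis from instability, so I'll assay purified candidates beside the normal enzyme at several dilutions. The evidence for rescue is thin and comes from esterase work. My paired plates will show whether it happens with BioD.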